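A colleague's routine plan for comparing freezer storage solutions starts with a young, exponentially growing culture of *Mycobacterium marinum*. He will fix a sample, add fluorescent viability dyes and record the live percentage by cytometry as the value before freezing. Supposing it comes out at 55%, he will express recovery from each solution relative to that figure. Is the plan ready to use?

The staining order and the baseline both need changing. Young *M. tuberculosis* H37Rv reads about 90–95% calcein-only when given calcein violet-AM and Sytox green before fixation, despite its waxy envelope. That is a provisional target for *M. marinum*. He should stain first and set gates with unstained, stained young and stained heat-killed cells. Young cells, killed cells and an equal mixture should read about 90%, almost none and half live. At 55%, he should examine gates, culture age, dye freshness and clumping, and repeat the baseline before freezing anything.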